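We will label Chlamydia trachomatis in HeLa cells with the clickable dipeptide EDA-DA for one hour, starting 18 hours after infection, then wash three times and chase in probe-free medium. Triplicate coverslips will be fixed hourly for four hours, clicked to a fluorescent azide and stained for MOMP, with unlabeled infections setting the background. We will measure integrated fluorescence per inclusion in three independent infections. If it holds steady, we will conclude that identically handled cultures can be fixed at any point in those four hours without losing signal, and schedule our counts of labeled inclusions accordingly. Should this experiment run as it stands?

My first thought is that the signal may well fall. EDA-DA enters chlamydial peptidoglycan, which forms a narrow, actively remodeled band at the division site instead of a persistent wall around the cell. At 18 hours the bacteria are dividing, and four hours is long enough for considerable turnover. But that is exactly what your chase measures, and you only propose flexible fixation if the signal holds, so a decline would be a useful answer.

Could a flat trace mislead you? Probe remaining inside the host cells, or label being recycled by the bacteria, could sustain fluorescence while the peptidoglycan itself is replaced. That would undermine a claim that the original material is stable. Your claim is only that identically handled cultures retain signal, however, and any reservoir or recycling would operate in those cultures too.

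Growth will spread the label among more bacteria, but integrating over the inclusion avoids mistaking that dilution for loss. It could make very faint inclusions harder to score, though over four hours I would expect a small effect if total signal above background is steady. MOMP lets you find inclusions independently of the click signal, so those that go dark need not drop out of the measurement. Unlabeled infections cover nonspecific azide staining, and three independent infections with hourly triplicates are a reasonable basis for a scheduling decision.

Yes, run it as it stands. I would not bet on the fluorescence staying level, but I am fairly confident that, if it does, this design supports fixing your counting cultures anywhere within the tested window.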